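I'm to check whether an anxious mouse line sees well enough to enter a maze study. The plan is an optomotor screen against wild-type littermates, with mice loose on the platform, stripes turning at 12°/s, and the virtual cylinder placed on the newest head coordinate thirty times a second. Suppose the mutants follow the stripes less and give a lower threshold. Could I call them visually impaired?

I notice that the stimulus wouldn't be independent of the subject. Each animal generates its own display corrections, and if those disturb it, it moves and generates more. A loop like that could magnify a small difference in temperament.

Each sudden recentering balloons the stripes on one side. Mice can startle at this, probably reading it as an approach, and the startle shifts the cylinder once more. An anxious line might spend longer caught in that cycle and less time following. A low score could thus come from normal eyes, and I'd exclude the line for the wrong reason.

So I couldn't draw that conclusion with recentering this fast. I'll slow it first, starting with a 20-frame average for the centre only, while rotation and scored angles stay unfiltered. That number is just a first guess. I'll log head and centre in live mice of both genotypes, and keep lengthening the window until neither shows jerks and shifts feeding each other. Then I'll run the screen with the same window for both.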